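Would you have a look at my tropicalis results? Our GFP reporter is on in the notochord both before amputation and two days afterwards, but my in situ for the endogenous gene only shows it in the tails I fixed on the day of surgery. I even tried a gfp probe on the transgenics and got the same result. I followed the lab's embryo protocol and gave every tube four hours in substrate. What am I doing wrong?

Probably nothing in your handling. My best bet is that the embryo protocol isn't getting probe into the tadpole notochord, which is wrapped in a tough sheath. Tails fixed on the day of surgery have an open end that lets reagents in, but within a day it has healed over, so conditions need to be set on the healed tails. Your gfp probe failing in fluorescent tissue points the same way, especially if the day 0 stain is concentrated at the cut.

The main alternative is that both transcripts really fall and you're seeing leftover GFP protein, which can last for days. I'd separate these as follows.

1. Take fixed two-day tails and tails from animals never amputated, and cut half of each through the notochord with a fresh blade before proteinase K. Cut the regenerates close to the original amputation plane and keep both pieces. Run them with day 0 tails. If staining appears at the new cuts, access is the problem.
2. Include a known notochord probe such as col2a1. If that also fails in sealed tails, your negatives tell you nothing about expression.
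3. Extend proteinase K to 15 minutes, starting with 10 µg/mL at room temperature and refixing for 20 minutes afterwards. Make each wash 10 minutes in PBS with 0.2% Tween. The best digestion varies, so try shorter and longer times on two-day tails and choose one that reveals the notochord while preserving the regenerate.
4. Develop in BM Purple with levamisole for about 24 hours, since a sealed notochord that is blank at four hours is inconclusive. Stop some of each group at four hours for comparison, as day 0 tails may saturate. Develop sense controls equally long, since cut ends and notochord can trap stain, and shorten development if they darken.
5. Run qPCR for both the endogenous gene and gfp on matched stump pieces at day 0 and day 2, with no-RT controls. Steady levels support a detection problem, while a fall in both suggests real downregulation with lingering protein.

Even if the signal returns, access may still differ between days, so don't read whole-mount intensity as transcript level. If whole mounts stay unreliable, switch to in situs on sagittal cryosections. They expose the notochord equally at every time point, so they're what I'd use for the final figure anyway.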